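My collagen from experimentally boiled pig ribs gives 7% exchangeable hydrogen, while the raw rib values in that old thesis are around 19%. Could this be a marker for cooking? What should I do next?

Probably not. My bet is a difference in method, because the measured fraction depends heavily on equilibration and drying. Most collagen extractions also include hot gelatinisation, which would largely erase any unfolding caused by cooking.

First check how both sets were equilibrated. In an evacuated online autosampler at 60°C for two hours, 7% can be normal for uncooked collagen. Older offline methods tend to read higher, possibly because adsorbed water counts as exchangeable hydrogen, although 19% is close to what collagen's composition predicts. Labs differ on this, so you need your own raw control. If you equilibrated offline, suspect back-exchange with room air, which can remove much of the label within minutes of loading. Next comes incomplete exchange during a short or cool equilibration.

Run raw and boiled pieces of the same rib together, extracted identically. Equilibrate triplicates of about 0.3 mg in loosely folded silver capsules with two waters at least 300‰ apart, ideally 1000‰. Use your online programme if you have one. Otherwise allow four days at room temperature, dry them identically under vacuum, vent with dry gas and transfer immediately to a purged autosampler. For offline work, include one set equilibrated twice as long, and another left in air for an hour.

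If raw collagen also gives about 7%, the method explains the gap. A rise with time calls for longer equilibration, while a drop in air calls for a glove bag or online equilibration. If raw stays near 19% and boiled near 7%, try a boiling series on several animals, checking that atomic C:N is 2.9 to 3.6, since residual fat lowers the fraction. You would then need to show that the difference survives burial.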